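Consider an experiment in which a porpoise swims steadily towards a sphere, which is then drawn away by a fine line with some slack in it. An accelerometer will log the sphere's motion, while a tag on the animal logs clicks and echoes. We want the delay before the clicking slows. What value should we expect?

A single quick figure would hide a possible twofold difference. Let the accelerometer respond at time A, the echo first change at E, and clicking slow at C. Range changes at sphere speed minus porpoise speed, so it reverses only at R, when those speeds match. Hence C − A = (C − R) + (R − A). Expect about 100 ms for the first term. The second can be as large, on scant evidence, and whether the animal detects motion during it is unsettled. Measure it by synchronising the accelerometer with the tag's echogram, and report C − A, C − E and C − R.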